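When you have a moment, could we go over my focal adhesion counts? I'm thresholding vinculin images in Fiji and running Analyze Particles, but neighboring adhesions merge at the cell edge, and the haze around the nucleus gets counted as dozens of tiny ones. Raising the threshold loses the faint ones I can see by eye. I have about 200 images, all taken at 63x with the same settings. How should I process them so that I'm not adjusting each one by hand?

Remove the background before thresholding, then split touching adhesions in a separate step. Flattening the haze should let one threshold catch the faint adhesions too. I'd start with these settings, working on a duplicate:

- Check the scale calibration and apply a Gaussian blur with a sigma of 1 pixel, so noise doesn't become particles.
- Run Subtract Background with a radius of about 1 to 2 µm, or 10 to 20 pixels at 0.1 µm per pixel. Increase it if large adhesions look hollow.
- Apply one fixed threshold, since your acquisition settings match. Otsu on a few control images gives a starting value, which you can lower until the faint adhesions appear.
- Run Find Maxima on the smoothed image with Segmented Particles as the output, and combine that with your mask using AND in Image Calculator. This cuts between intensity peaks, whereas binary Watershed tends to chop up long adhesions. Raise the prominence if single adhesions split.
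- Run Analyze Particles with a minimum size of about 0.25 µm², which removes most remaining specks but also excludes the smallest nascent adhesions. Leave circularity unrestricted.

Tune this on about ten images covering every condition, including the worst ones, and compare a few with hand counts. Then capture the steps with Plugins > Macros > Record and run them through Process > Batch > Macro. Save an outline overlay for each image so you can flip through all 200 for failures, and measure any intensities on the originals.

If perinuclear specks survive, exclude an enlarged nuclear mask, accepting that you'll lose some real central adhesions. If staining varies too much between days for one threshold, try Phansalkar local thresholding on 8-bit copies scaled identically, or train an ilastik classifier on adhesion, haze and background.

Report total adhesion area per cell alongside the count, because it barely depends on how well the splitting worked.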